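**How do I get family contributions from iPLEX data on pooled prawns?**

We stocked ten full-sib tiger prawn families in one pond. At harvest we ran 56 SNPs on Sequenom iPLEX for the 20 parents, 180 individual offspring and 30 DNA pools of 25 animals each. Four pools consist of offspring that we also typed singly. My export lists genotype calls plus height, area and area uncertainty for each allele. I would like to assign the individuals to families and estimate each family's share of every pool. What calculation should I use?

**Best answer**

Start by subtracting each peak's area uncertainty from its area. An absent allele often gets a small area, probably baseline noise, so raw ratios smear homozygotes toward heterozygotes. A false area of 1.5 beside a real 12 moves the proportion below by 0.08. Subtraction can tighten homozygotes markedly while hardly shifting heterozygotes.

1. For every individual and pool, calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B.
2. Mark assays missing if x + y is under about 3. Adjust that threshold by inspecting uncalled assays, keeping those with adequate signal. Then zero any remaining negatives.
3. Compute p = atan2(y, x)/(π/2) in radians. This angle has no proven advantage over a simple ratio.
4. Using all called individuals, find each SNP's mean and standard deviation of p for AA, AB and BB.
5. For each prawn, evaluate those three normal densities at its p and divide by their sum. Use these probabilities for parentage, then repeat with 1% genotype error, since tight clusters let one conflict overturn an assignment. Neither model is established as better, but allow for error if heterozygotes sometimes lose a peak.
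6. Convert pool p to frequency by linear interpolation through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping beyond the ends. **All three anchors matter.** BB can average near 0.75, which correcting heterozygote imbalance alone cannot repair.
7. Fit pool frequencies to each family's parental mean frequencies by nonnegative least squares. Weight SNPs by the squared Welch t-statistic between the clusters flanking the pool's p, and rescale contributions to total one.

Support for subtraction is limited to cluster plots from one panel, so plot sqrt(x² + y²) against p with and without it. Also compare your four known pools with their members' genotypes, particularly for rare alleles, whose faint peaks could be erased. With 56 SNPs, expect only rough family shares.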